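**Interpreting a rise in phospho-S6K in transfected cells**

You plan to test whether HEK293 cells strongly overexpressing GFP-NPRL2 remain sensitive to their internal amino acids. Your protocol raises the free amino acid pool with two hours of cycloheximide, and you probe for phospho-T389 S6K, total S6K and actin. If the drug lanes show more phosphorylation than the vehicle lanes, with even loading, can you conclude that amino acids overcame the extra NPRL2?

Two hours without translation may leave little of the extra NPRL2 to overcome. In these cells, cycloheximide can lower the overexpressed fusion in about half an hour and eliminate it within a few hours.

**Cause:** The fusion is continually degraded, at least partly by the proteasome, and the drug prevents its replacement. Actin is long-lived and will not reveal this. Because NPRL2 belongs to the mTORC1 inhibitor GATOR1, its loss might contribute to the signal, although this is unproven. Amino acid buildup or the loss of another inhibitor could also be responsible.

**Check:** Probe the drug and vehicle lysates for GFP to see how much full-length fusion remains. Even a steady band leaves other unstable inhibitors possible.

**Action:** Try direct add-back first.

1. Leave out cycloheximide and withdraw amino acids, initially for 50 minutes.
2. Restore them to half the dishes for 10 minutes, keeping the others starved.
3. Compare phospho-T389 divided by total S6K between the two sets.

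Use this recovery from starvation to judge amino acid sensitivity, and label the original blot as a response to translation inhibition.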